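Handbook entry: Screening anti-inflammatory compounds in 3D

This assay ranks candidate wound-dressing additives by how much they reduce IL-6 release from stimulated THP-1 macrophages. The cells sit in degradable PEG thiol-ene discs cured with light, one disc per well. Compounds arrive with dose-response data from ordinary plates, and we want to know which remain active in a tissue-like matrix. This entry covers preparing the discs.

Most newcomers would differentiate one large batch on plastic so that every disc starts alike. However, those macrophages may die after a cure that monocytes withstand, leaving little signal to inhibit.

1. Mix untreated suspension monocytes into precursor containing 2 mM LAP, at 5 million cells/mL. This choice matters most, because tolerance of encapsulation depends on cell state.
2. Cure 20–40 µL discs for two minutes at 365 nm and 10 mW/cm². Keep them thin so nutrients can enter.
3. Give 200 nM PMA in complete RPMI for 72 hours, so macrophages develop after polymerization is over.
4. Wash at least twice and replace with PMA-free medium, since leftover PMA can raise background secretion.
5. Confirm CD11b and CD68 by flow cytometry after collagenase digestion, because survival does not prove differentiation. Include untreated discs and plastic-grown macrophages.
6. Count live and dead cells on days 1, 3, and 7. Divide IL-6 by viable cell number so toxicity cannot pass for efficacy.

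Experience differs between laboratories, so verify this order against the reverse before your first screen.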